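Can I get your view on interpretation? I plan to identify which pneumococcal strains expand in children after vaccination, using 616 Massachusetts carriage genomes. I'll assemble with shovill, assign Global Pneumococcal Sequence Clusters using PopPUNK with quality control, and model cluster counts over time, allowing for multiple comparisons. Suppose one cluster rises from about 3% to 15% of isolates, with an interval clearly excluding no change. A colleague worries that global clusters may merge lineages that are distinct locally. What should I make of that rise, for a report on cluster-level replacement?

Let's follow an isolate from the child to the count and ask what could turn 3% into 15%. If we have roughly 200 isolates per period, we need to explain a change from about 6 to about 30.

We start with the swab, transport medium, selective plate and colony pick. Storage can lose fragile isolates, and picking one colony favours the dominant strain in a child carrying several. Extraction and library preparation then affect coverage, while shovill can fragment repeats or assemble contaminants. To create this rise, those steps would have to hide about four-fifths of one cluster in the early period alone. Nothing described suggests that, and PopPUNK's genome-wide distances tolerate ordinary assembly variation, with quality control catching poor or mixed genomes.

Next we take your colleague's point. A global cluster can indeed contain several locally distinct lineages. But we apply the same definition at every time point, so its count is simply the sum of its members. Merging could hide opposing trends, or conceal that one sublineage did all the growing, but it cannot create a rise in the total. It would matter if we claimed that a single clone had expanded.

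Finally, we check the denominator, because removing vaccine types raises everyone else's share. If they made up roughly a third of early isolates and vanished, our cluster would passively move from 3% to about 4.5%. Reaching 15% that way would require removing 80% of the original population, which is unlikely.

We can therefore report a real, roughly fivefold expansion in this cluster's share of carriage isolates after vaccination, about 12 percentage points, with its interval. That is consistent with cluster-level replacement. A within-cluster tree with serotypes would show which members drove it, but the cluster-level conclusion stands without one.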